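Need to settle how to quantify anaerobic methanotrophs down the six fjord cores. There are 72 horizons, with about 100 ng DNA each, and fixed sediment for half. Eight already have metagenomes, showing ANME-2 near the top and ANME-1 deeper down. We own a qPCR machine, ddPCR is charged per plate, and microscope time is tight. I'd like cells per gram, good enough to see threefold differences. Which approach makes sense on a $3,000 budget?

I'd run clade-specific qPCR on all 72 horizons and calibrate it with CARD-FISH on six to eight. qPCR resolves threefold differences comfortably, although absolute cell numbers will be less certain because extraction recovery varies.

Use separate mcrA assays for ANME-1 and your ANME-2 subgroups, checking published primers against the eight metagenomes first. General mcrA primers also count methanogens and often underestimate ANME-1. If you can't separate the groups cleanly, use clade-specific 16S assays.

Run triplicate 10 µL SYBR reactions with 1 to 2 ng DNA and about 400 nM of each primer. Three assays will consume under 20 ng per horizon and fill roughly nine 96-well plates. Include blanks, a shared reference extract and synthetic standards from ten to ten million copies on each plate, aiming for 90 to 110% efficiency. Beforehand, test tenfold dilutions of shallow and deep extracts, since a shift well below 3.3 cycles suggests inhibition.

Multiply copies per microliter of undiluted extract by the elution volume, then divide by the dry mass extracted. Assuming one mcrA per genome gives you cell equivalents per gram, though some ANME-1 appear to carry a second, truncated copy that could double their count. Choose FISH horizons spanning both clades and the abundance range, preferably those with metagenomes. ANME-2 forms aggregates, so estimate its numbers from aggregate volume, and test permeabilization separately for ANME-1.

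Allow roughly $1,200 for qPCR, $1,000 for FISH and $800 for repeats. ddPCR is worth a plate or two if inhibition persists or targets are too scarce to dilute. If microscope time falls through, qPCR alone still gives you the profiles, reported as copies per gram.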